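Glance at a dairy's Listeria innocua records and you might conclude that no strain stays long. But strains are fingerprinted with two DNA-cutting enzymes, and some long-term residents give no pattern with one of them, possibly because their DNA is methylated. Insist on both patterns, and those residents vanish from the records.

Maize geneticists meet similar trouble when tracing a mutation that restores pollen fertility. They expect it in every fertile descendant, yet new restoring mutations arise elsewhere, and each cross selects for them. One such plant can disqualify the correct gene. In both fields, a requirement that fits most real cases throws out the others.

Now try a malaria problem.

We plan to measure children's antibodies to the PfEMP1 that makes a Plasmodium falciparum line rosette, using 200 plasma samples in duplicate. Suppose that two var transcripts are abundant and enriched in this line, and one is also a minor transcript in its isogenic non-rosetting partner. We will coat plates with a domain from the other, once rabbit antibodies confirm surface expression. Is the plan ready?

Not yet, and to see why, notice that one candidate leaves without being tested. Whenever that happens, an untypical true case can be lost. Absence from the partner line is our second enzyme pattern, and the shared transcript is our missing resident. We could spend the plasma on the wrong antigen and conclude that children lack antibodies to the adhesin.

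Staining won't warn us. Although evidence comes from few lines, a variant unique to rosetting parasites can stain nearly every mature infected cell and still be a passenger, apparently displayed beside the true adhesin. So make the NTS-DBLα domain of both variants now. Measure binding to uninfected erythrocytes at 100 µg/ml, and compare IgG against each for rosette disruption at 0.1–100 µg/ml. Coat your plates with the variant for which staining, binding and disruption agree.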